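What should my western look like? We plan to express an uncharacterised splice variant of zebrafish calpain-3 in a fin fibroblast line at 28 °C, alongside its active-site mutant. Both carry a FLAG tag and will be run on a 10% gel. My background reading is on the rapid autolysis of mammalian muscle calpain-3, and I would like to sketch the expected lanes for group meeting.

You would be borrowing a processing pattern from one form of an enzyme for another form in new surroundings. A protease can be cut by itself or by others, and inactivation subtracts only the first contribution. The balance need not survive a change of splicing or host.

If fibroblast enzymes cut your variant, or it autolyses slowly, a sketch of shattered wild type beside intact mutant will exaggerate the difference. Similar lanes could then look like failed mutagenesis.

For your fish protein this is only a suspicion, but there is a precedent. In melanoma cells, the calpain-3 variant hMp84 and its active-site mutant both show plenty of full-length protein and similar fragments, probably made by other proteases, yet essentially only the wild type damages the cells.

Draw two outcomes, one with a largely intact mutant and one with matching lanes. Run both constructs with empty vector at the same time point, and divide fragment signal by fragment plus full-length signal. Fragments that vanish in the mutant depend on its activity, an unchanged fraction points to other enzymes, and a partial drop suggests both. Test activity separately on a substrate.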